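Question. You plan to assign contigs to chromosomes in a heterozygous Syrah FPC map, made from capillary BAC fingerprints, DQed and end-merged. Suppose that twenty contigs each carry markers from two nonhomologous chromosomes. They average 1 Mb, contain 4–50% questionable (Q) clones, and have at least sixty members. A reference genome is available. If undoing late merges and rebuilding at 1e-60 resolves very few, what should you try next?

Model answer. Mixed haplotypes are the obvious worry, but allelic clones belong to one interval and would not explain markers from different chromosomes.

More telling is that every attempted correction uses the original data and principle. Such corrections tend to preserve the original mistake. In flies, two gene-disruption methods can both cause sickness although true nulls are healthy, possibly because that single readout also registers artifacts.

Here the ambiguous readout is band sharing. Strong false matches can enter the initial build and resist both DQing and rebuilding, so you might blame the markers and retain real chimeras.

A remaining Q fraction of roughly 20% or more can flag these contigs, so examine the highest first. Findings elsewhere are inconsistent, so check the yield against random low-Q contigs. Align repeat-masked BAC ends to the reference. For a lone discordant clone, remove it or correct its marker. When two or more clones anchor to each chromosome, split manually and verify that each piece occupies one region.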